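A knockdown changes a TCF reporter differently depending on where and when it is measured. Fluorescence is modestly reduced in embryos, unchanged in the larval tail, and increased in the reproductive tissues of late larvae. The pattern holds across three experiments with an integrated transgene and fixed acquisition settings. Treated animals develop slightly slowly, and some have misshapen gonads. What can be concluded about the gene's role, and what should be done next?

You can conclude that the knockdown reproducibly alters reporter output, but not yet that the gene activates Wnt signaling in one tissue and inhibits it in another. If this is POPTOP in C. elegans, weaker signaling could explain both changes. Losing the activator LIT-1, which drives nuclear export of POP-1/TCF, can dim embryos yet brighten the L4 somatic gonad. This may not hold in your setup, so check a temperature-sensitive lit-1 mutant in all three tissues.

The other main possibilities, likeliest first, are these:

- The animals differ in stage or anatomy. Younger animals may be caught at an expression peak, and misshapen gonads may contain extra or crowded expressing cells.
- Knockdown is uneven. The unchanged tail could reflect poor RNAi or persistent protein, so it does not exclude a role there.
- The gene really has context-dependent effects. This is plausible because TCF can both repress and activate transcription.
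- The effect is on transgene expression generally, which integration does not rule out.

I would first repeat the imaging with animals matched by developmental landmarks, using vulval morphology and embryonic cell number if this is C. elegans. Take stacks of about 20 animals per condition in each of three experiments, score blind, and record both the number of expressing cells and the intensity per cell. Analyze normal and misshapen gonads separately as well as together.

If the increase disappears with staging, it was probably delay. More positive cells at normal brightness suggest altered fate or proliferation. Brighter signal in the same identified cells, especially before any deformity appears, supports a signaling change in either direction. To tell which, image GFP::POP-1 there and score a Wnt-dependent fate. Excess nuclear POP-1 with missing distal tip cells or fewer seam cells suggests weaker signaling.

If an effect survives, test a reporter with mutated TCF sites, such as POPFOP, which should not respond. Confirm with a mutant or nonoverlapping RNAi, check an endogenous Wnt target, and ask whether the change requires TCF or the relevant beta-catenin. Tissue-specific degron depletion after the gonad has been patterned is then the best way to separate a local role from earlier damage. Starting RNAi later is a cheaper, though slower-acting, alternative.

For now, report it as a stage- and tissue-dependent change in reporter expression accompanied by developmental defects.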